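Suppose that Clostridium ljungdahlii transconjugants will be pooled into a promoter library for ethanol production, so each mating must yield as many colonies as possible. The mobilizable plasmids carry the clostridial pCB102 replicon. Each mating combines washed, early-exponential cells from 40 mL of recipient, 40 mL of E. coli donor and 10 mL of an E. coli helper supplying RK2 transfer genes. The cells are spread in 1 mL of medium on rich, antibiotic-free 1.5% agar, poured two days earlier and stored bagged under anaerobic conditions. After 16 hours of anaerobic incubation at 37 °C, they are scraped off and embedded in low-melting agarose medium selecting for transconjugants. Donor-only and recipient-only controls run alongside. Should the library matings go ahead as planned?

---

Oxygen is the first concern for an anaerobic recipient, since agar and plastic retain some after entering an anaerobic atmosphere. However, two days of anaerobic storage should remove most of it, C. ljungdahlii tolerates traces, and the dense E. coli population will consume the rest.

Selection could also leak, and with billions of cells plated, even rare survivors would form colonies. The recipient-only control will reveal spontaneous resistance, while the donor-only control will reveal failed counterselection. Growth without antibiotic might produce sibling transconjugants, but 16 hours in a crowded lawn permits few divisions. Neither issue calls for a change.

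The remaining question is whether the cells will actually be mating on a solid surface. RK2 transfers far better between immobilized cells than in liquid, where mating pairs separate easily. Assuming a standard 9 cm plate with about 60 square centimeters of surface, 1 mL makes a film roughly 170 µm deep. The 90 mL of early-exponential culture supplies on the order of ten billion cells, which occupy only tens of microliters. They would pack into a layer several cells thick once drained, but until then they remain a suspension in which motile cells can swim.

A well-dried plate would take up that liquid reasonably quickly. These plates are young and have been bagged, so they retain most of their water, and a closed lid will limit evaporation. The film could therefore persist through a substantial part of the mating. Neither control would expose the loss, because both should be blank however efficient transfer is, and fewer independent transfers mean poorer promoter coverage.

The matings should go ahead with one adjustment to moisture: dry the plates unbagged inside the anaerobic chamber, and let the spread suspension soak in until no free liquid remains before closing them. Reduced yield on wet agar is a moderately likely risk, although its size is uncertain, and the rest of the procedure can stand.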